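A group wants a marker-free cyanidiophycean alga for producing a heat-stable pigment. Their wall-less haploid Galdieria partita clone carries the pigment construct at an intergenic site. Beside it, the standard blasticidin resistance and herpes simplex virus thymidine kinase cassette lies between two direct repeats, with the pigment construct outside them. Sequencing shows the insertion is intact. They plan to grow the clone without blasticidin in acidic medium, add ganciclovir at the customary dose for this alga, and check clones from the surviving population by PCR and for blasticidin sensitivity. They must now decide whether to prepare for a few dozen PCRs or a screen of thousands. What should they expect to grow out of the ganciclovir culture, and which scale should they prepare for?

The clone starts with one intact cassette between direct repeats. Once blasticidin is withdrawn, occasional recombination between those repeats should release the cassette as a circle and leave one repeat behind. The pigment construct lies outside them, so it stays, and the intergenic location gives little reason to expect a growth penalty.

The excised circle could reintegrate, but that should be rare and would restore ganciclovir sensitivity. Otherwise it should be diluted away with division, along with the remaining kinase protein. The planned growth without blasticidin allows time for both.

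Then ganciclovir has to get in. Acidic medium could affect its charge and uptake, but they are using the dose customary for this acid-loving alga, so that is a weak reason to predict failure. Cells retaining the kinase should phosphorylate the drug and stop multiplying. The activated drug is unlikely to harm marker-free neighbours much, since it is charged and would be greatly diluted if released.

The real competition comes from cells that keep the cassette but lose kinase activity. Point mutations will arise, but in an alga that supports homologous gene targeting, I would expect recombination between purpose-built repeats to be at least competitive with them, and probably more frequent. Silencing is possible, though nothing here points to it. An early mutant could be overrepresented by chance, but the intact sequence argues against the founding clone being defective.

Spontaneous diploidisation could leave a second cassette to remove. However, a diploid retaining an active copy should remain sensitive, so it would not swell the survivors. Excision can therefore be rare in the starting population and still common after selection. Even if only one survivor in five were correct, two dozen clones would almost certainly include one.

I expect mainly marker-free, blasticidin-sensitive cells that retain the pigment construct, with some kinase-defective escapers. They should prepare for a few dozen PCRs, using primers flanking the repeats and their planned sensitivity test. I am fairly confident about that scale, though less so about the exact proportion.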